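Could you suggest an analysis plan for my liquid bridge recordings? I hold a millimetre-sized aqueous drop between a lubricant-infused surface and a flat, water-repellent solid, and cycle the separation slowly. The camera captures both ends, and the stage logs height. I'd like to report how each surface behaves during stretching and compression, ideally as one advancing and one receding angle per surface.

Plan to report curves, because the plain solid may never settle at either angle. Lubricant can cloak the drop and reach that solid, where partial wetting leaves a ridge that grips the contact line.

First, plot angle and contact radius against height for each end separately. With a ridge, the infused end slides at almost constant angle and supplies nearly all the movement. The solid's radius barely changes, and its angle traces a sloping loop without plateaus, about twice as wide in angle as the dry range. Report the extremes together with your stroke, and don't label them advancing and receding angles.

Next, cycle a sessile drop's volume on the solid before and after oil arrives. Widening points to ridge pinning. Estimate the oil's own contact angle there, and run a bridge with dyed oil, since the ridge may escape your camera.

These controls matter because the evidence covers only one material combination at low speed. Faster motion, or a solid that keeps a continuous oil film, may behave differently.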